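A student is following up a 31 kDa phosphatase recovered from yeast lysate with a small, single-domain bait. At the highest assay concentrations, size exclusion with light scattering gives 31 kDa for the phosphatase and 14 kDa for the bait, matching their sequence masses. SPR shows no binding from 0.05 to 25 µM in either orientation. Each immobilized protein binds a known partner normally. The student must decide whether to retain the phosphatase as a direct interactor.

**Question 1. When can a protein's assembly state make both SPR orientations misleading, and does that apply here?**

It can happen when the candidate is a noncovalent homo-oligomer and the bait recognizes a site between its subunits. Free subunits may be captured from lysate, while the concentrated, purified protein hides the site in both orientations. Such a candidate warrants a brief acid pulse on the chip, verification of the mass loss and another bait injection. Here, however, the measured mass of each protein equals that of one chain. Both are already monomers, so there is no subunit interface to expose. Acid would only risk damaging them.

**Question 2. How should the student evaluate the flat traces?**

The ordinary checks are enough. First, confirm that enough protein was coupled to give a visible signal, using Rmax = immobilized response × analyte mass / immobilized protein mass for one site. For example, 310 RU of phosphatase could bind up to 140 RU of bait. Second, inspect the raw sample and reference channels to make sure that subtraction has not concealed a response. Third, confirm that the surfaces are active, which the known partners demonstrate. Fourth, check that both orientations covered the intended concentrations. They did, which makes it less likely that coupling blocked the site or that too little analyte was offered.

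**Question 3. What decision follows, and how should it be recorded?**

Provided that the coupling levels and reference traces are satisfactory, the student should drop the phosphatase as a direct interactor and move to the next hit. The record should state that the purified monomeric proteins showed no detectable binding up to 25 µM under these conditions. The original recovery could reflect bead background, a bridging protein or a modification missing from the purified material, and these measurements do not distinguish among those explanations.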